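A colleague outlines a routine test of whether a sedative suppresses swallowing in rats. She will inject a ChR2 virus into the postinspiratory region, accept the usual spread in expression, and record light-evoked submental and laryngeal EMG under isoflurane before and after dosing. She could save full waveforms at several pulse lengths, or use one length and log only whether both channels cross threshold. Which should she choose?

Check which muscle peaks first and whether bursts lengthen with the light, which requires the first option. In urethane-anesthetized mice with reduced, uneven postinspiratory ChR2 expression, both channels can fire in a lookalike that peaks laryngeal first and tracks pulse length. In rats under isoflurane this is a risk to check, and a threshold log would hide it among the swallows. Save the waveforms, and base the drug comparison on submental-first bursts of stable duration. List any reversed bursts that track the pulse separately as ambiguous.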